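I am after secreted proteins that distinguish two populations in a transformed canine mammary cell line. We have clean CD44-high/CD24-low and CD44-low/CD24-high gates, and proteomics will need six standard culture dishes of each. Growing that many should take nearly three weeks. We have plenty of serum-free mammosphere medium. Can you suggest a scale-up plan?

Your samples will come from the sorted cells' descendants, whose identity depends on culture conditions. With transformed human mammary cells on plastic, mammosphere medium lets the CD44-high fraction generate epithelial CD24-high cells within a fortnight, and the other fraction dies. Supplemented serum medium can preserve both for roughly a month.

Try adherent growth in DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Reports are mixed and dog cells may differ, so first compare both fractions' survival, markers and shape over 14 days in each medium. Restain at collection.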